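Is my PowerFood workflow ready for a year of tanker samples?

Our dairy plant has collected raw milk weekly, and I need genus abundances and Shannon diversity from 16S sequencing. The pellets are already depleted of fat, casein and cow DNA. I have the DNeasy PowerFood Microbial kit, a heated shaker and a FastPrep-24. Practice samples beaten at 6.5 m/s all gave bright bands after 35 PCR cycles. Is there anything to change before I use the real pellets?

Yes, put enzymes ahead of the beads. However bright the bands, mechanical lysis alone tends to return smaller shares of Staphylococcus and Streptococcus and lower Shannon diversity, probably because some cells withstand it. The distortion can rival real differences between milks.

1. Mix each pellet into 450 µL Solution MBL with lysozyme and 100 U mutanolysin. The published lysozyme dose is ambiguous; 25 µg/mL final is a sensible interpretation. Write down your choice and stick to it.
2. Shake at 37 °C and 350 rpm for 30 minutes.
3. Pipette in 10 µL proteinase K at 12.5 mg/mL, and continue at 55 °C and 350 rpm for 30 minutes. Neither digestion needs an hour.
4. Heat at 70 °C for 10 minutes and move everything into a PowerBead tube.
5. Run the FastPrep at the setting chosen below. For hard beating, pause halfway for a minute on ice.
6. Finish the kit's column purification. Add 35 µL PCR-grade water, leave for a minute at room temperature, and spin for a minute at 13,000 × g.

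Keep both beads and column, as low-count milk may give severalfold less amplicon without them.

Choose your setting beforehand with a whole-cell mock community of staphylococci, streptococci, Gram-negatives and Corynebacterium. Changing nothing else, compare 10 seconds at 4 m/s with six 30-second runs at 6.5 m/s. Gentle treatment can under-recover Corynebacterium, while harsh treatment can reduce Gram-negative shares, so adopt whichever best matches the known composition.

Also cut first-stage PCR to the fewest cycles that reliably amplify your sparsest samples, because extra cycles depress diversity.

Labs have had mixed outcomes, and higher evenness does not prove accuracy. Check by extracting replicates of one milk with and without digestion. Compare genus proportions, generalized UniFrac distances and effective Shannon diversity, exp(−Σ p ln p), where p is each taxon's proportion. Omit a lysis step only if the differences fall within replicate variation, regardless of yield.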